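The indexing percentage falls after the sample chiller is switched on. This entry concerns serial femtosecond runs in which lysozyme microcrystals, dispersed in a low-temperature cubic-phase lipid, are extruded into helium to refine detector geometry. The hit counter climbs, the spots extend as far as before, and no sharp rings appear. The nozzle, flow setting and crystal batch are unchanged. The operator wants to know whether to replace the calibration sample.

Rising hits with undiminished resolution suggest that more crystals are in the beam. A cooled lipid that remains cubic can become stiff enough to extrude thicker and clump under the pulses rather than break away. This may give around twice the hits, with overlaps that defeat ordinary indexing. A replacement sample would probably behave identically.

Verify the lipid's cubic range, then compare warm and cold stream widths, averaging dozens of images of each. Keep the X-ray shutter open, or you will underestimate the change. A width ratio r should raise the warm hit fraction H to very roughly 1 − (1 − H)^r.

Next, insert the current hit fraction into −(1 − H)ln(1 − H)/H to estimate the single-crystal proportion. At 50% hits, indexing about 70% is reasonable. If yours is much below the estimate, investigate false hits and crystal damage.

Keep the sample if indexed frames per collected frame have increased, and apply multi-lattice indexing before considering dilution. Few conditions have been examined for this effect, so confirm that rejected images really contain overlapping patterns.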